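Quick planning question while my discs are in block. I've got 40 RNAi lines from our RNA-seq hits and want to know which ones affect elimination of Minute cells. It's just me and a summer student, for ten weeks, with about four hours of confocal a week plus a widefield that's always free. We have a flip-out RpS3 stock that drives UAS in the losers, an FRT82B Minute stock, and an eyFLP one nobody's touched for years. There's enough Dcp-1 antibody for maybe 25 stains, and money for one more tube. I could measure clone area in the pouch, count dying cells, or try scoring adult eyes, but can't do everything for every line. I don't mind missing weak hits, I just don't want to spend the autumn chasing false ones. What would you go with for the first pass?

I'd screen on clone area in the pouch, using the flip-out RpS3 stock and the widefield. It puts the RNAi in the losers with one cross and measures elimination without antibody. Eyes would be quicker to score, but that stock needs validating and eye phenotypes are less specific.

Spend the first two weeks collecting virgins and running a pilot with a control RNAi from the same library and a positive control, ideally Xrp1 RNAi. Start with 4 to 6 hour lays, a 10 minute shock in a 37°C bath at about 48 hours, and dissection 72 hours later. Sex the larvae before dissecting and use one sex throughout, controls included. Minute cells cover less of the pouch in males, so a sample with extra females can pass for a rescue. Adjust until control losers are scarce but still present, and only start screening once the rescue is obvious.

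Then run ten lines a week for four weeks, with both controls in every batch. Take 10 to 12 discs per line, stain with DAPI, and score GFP area over pouch area blind with one Fiji macro. Mount with spacers so that squashing doesn't distort the areas. Shortlist lines that get at least halfway to the positive control. Lines that reduce coverage are less trustworthy, since any sick cell makes a small clone.

Use the last four weeks on the best five or so. Repeat each from a fresh cross with about 20 discs, test a second, nonoverlapping RNAi, and run it in neutral flip-out clones to catch general growth effects. Order those second lines as hits appear. If any are VDRC KK lines, check for the 40D insertion, which can cause phenotypes on its own.

Save the confocal and Dcp-1 for the lines that pass, comparing death at clone borders and centres. Your 25 stains should cover that, so hold off on the extra tube. The FRT82B stock is best kept for confirming hits in a second system. If the pilot shows no clear rescue after one adjustment, cut to your best 20 lines and spend the time fixing the assay.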